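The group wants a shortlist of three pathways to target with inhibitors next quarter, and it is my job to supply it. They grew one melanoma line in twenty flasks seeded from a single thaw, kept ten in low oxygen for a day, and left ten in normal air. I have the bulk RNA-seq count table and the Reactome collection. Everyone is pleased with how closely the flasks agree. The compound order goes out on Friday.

The order will only be as good as my enrichment calls, and that close agreement worries me. Ten flasks per arm would normally send me to GSEA with phenotype permutation. But at low dispersion, the signal-to-noise ratio, SNR = (μ1 − μ2)/(σ1 + σ2), grows with read count for the same fold change. A few abundant responders can carry a pathway, and shuffling labels removes their extreme scores from the null. We could buy inhibitors for pathways with no excess of changed genes.

So I will first estimate dispersions from raw counts in edgeR. Then I will compute SNR from median-of-ratios normalized counts, sort genes by mean count, and draw a boxplot per 1,000 genes. If the boxes keep widening beyond a few tens of reads, all expressed genes go into preranked GSEA, ordered by signed SNR, with gene-set permutation and the classic unweighted statistic.

That test overstates significance for correlated genes. Before a pathway makes Friday's list, I want support from camera and a leading edge broader than a few abundant transcripts.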